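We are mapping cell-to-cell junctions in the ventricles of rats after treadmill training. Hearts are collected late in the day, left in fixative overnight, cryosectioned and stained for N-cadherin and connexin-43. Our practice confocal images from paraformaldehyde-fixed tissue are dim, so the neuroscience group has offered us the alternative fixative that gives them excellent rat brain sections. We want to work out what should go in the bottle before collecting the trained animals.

The recipe on offer was developed for brain, and your tissue is heart. Brain alternatives to paraformaldehyde (PFA) often combine glyoxal with acetic acid, so read the ingredients.

Consider how the image arises. A junction's brightness is roughly background plus a term proportional to protein abundance times the fraction of epitopes that antibodies can bind. Training may change abundance, but fixation sets that fraction. Overnight PFA crosslinks heavily and lowers it. Glyoxal probably leaves more epitopes accessible by crosslinking lightly. In mouse heart, however, even 0.8% acetic acid can cut N-cadherin signal-to-noise about sixfold, cancelling the gain. Raising the laser power brightens background too, so it cannot restore that contrast. The 9% glyoxal/8% acetic acid recipe also shrinks fibers and destroys sarcomere staining.

It follows that you should begin with glyoxal alone.

1. Calculate stock volume as final volume × 3 ÷ stock percentage. For 200 mL, mix 15 mL of 40% glyoxal with 185 mL PBS, adding no acid or ethanol. Record the pH and keep it dark at 4°C for up to a month.
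2. Perfuse the left ventricle with PBS and then fixative. Immerse overnight at 4°C.
3. Wash, leave overnight in 15% sucrose and overnight in 30%, then freeze and section.
4. Permeabilize for one hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20, then block and stain.
5. Draw intensity profiles across junctions and divide peaks by valleys. Confirm that connexin-43 sits beside N-cadherin, and inspect eosin sections for widened gaps.

The evidence is limited and comes from mice, so check it on spare rat tissue. Compare plain glyoxal with separate additions of acid and ethanol, and with both 15-minute and overnight PFA. Overnight PFA alone is too easy a standard to beat.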